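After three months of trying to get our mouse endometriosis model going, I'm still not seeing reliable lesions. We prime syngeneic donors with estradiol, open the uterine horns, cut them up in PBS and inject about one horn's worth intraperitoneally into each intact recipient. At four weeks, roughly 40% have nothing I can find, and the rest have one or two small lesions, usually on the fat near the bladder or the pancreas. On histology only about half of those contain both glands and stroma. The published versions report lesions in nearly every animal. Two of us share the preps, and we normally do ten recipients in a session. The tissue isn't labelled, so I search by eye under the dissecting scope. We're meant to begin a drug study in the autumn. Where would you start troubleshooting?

I'd start with the recipients' oestrogen, since intact mice are at random cycle stages when the tissue arrives. Inject them all in proestrus or oestrus, or give estradiol, commonly 100 µg/kg subcutaneously each week, starting before transfer. Ovariectomy plus replacement is more uniform, but unsuitable if your drug acts through the ovarian axis.

Next comes the prep, as ten recipients can leave tissue waiting too long, and fragments settle quickly. Cut to just under 1 mm, load one syringe per mouse with equal tissue, and inject through an 18G needle within about 30 minutes of harvest, checking nothing stays behind. Whole horn includes plenty of myometrium, so peeling that away should give more lesions with glands and stroma.

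You may also be undercounting, because small lesions hide in fat and single sections miss glands. Cut several levels, and use GFP donors if available. Published rates don't always require histological confirmation.

First, sort your existing results by operator and injection order, since either pattern implicates the prep. Then compare supplemented and unsupplemented recipients, about six each, using fresh, shared preps split between operators, and examine them at two weeks.

If confirmed take is still below about 80% by summer, suture 2 mm uterine biopsies to the peritoneal wall. Reliable, measurable lesions at known sites often suit a drug study better anyway.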